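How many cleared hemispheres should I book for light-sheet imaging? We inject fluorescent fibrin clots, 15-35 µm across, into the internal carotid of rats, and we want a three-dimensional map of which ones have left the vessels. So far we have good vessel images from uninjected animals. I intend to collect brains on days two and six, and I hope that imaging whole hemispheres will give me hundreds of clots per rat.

Change your collection times before booking. In rats, fibrin clots this small can be undetectable in both vessels and parenchyma within 24 hours, although they last for days in mice. Even a whole hemisphere may contain none on day two.

Run a pilot with brains collected immediately and at 1, 3, 6 and 24 hours. These times are untested suggestions, and the evidence for rapid loss is thin, so your own preparation must decide.

Add a low, known dose of non-degradable microspheres in another color, and exclude rats with few or none as failed injections. Check that both particles survive tissue clearing, since some solvents dissolve polystyrene. Count both in the same volume, then divide each clot-to-bead ratio by the ratio immediately after injection. This estimates the fraction remaining, though fragments can inflate it. Book the microscope for times when clots are still plentiful.

For a map of vessel exit over a week, use beads, and report it as bead behavior. Missing fibrin cannot tell you whether a clot ever crossed the wall.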